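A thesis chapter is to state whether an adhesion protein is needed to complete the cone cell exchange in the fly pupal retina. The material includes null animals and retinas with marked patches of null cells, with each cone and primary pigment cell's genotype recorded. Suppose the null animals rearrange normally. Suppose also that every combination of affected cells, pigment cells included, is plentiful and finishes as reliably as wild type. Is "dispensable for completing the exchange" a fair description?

Start with what each cluster can report. Its outcome reflects the genotypes of the two cone cells losing contact, the two gaining it and the two pigment cells around them. For any arrangement c of those genotypes, define

f(c) = defective clusters with arrangement c / all scored clusters with arrangement c,

counted after neighboring wild-type clusters have finished.

A null animal supplies only f(all mutant). That value does not determine the others, which is why it can mislead when it stands alone. Flies wholly mutant for Roughest appear to exchange their cone cells normally, whereas losing it from both surrounding pigment cells disrupts most clusters. An effect concealed in this way shows up as

f(mixed arrangement) − f(all mutant) > 0.

In the present case, the mixed terms are already available. Each is well sampled and separately scored, the pigment cells are covered, and all match both the null and wild type. Differences between neighbors have thus been tested, and no pooling has diluted a sensitive class. Write that the protein is dispensable for completing the exchange.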